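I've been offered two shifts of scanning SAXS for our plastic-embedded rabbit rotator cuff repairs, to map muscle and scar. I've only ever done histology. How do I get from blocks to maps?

I'd cut thick, unstained slices, scan them at about 50 µm, and interpret the maps against matching histology. Each point gives a scattering pattern, from which you extract fibre direction, alignment and tissue signatures. Find out which plastic was used, and ask your beamline contact to test one slice containing healthy tendon and muscle beforehand. Technovit 9100 can erase collagen peaks while muscle peaks survive, so a scar map based on collagen peaks could come out blank. Other resins may behave differently.

- Cut slices about 0.5 mm thick with a diamond saw, along the muscle and tendon fibres. Keep thickness uniform, smooth away saw marks, and save the adjacent face for staining. Include an uninjured control and plain resin.

- Mount them across open frames, without glass slides, and photograph them with landmarks.

- Request roughly 12 to 15 keV, a beam near your step size, and a q range (the scattering angle scale) of about 0.05 to 2 nm⁻¹. Record silver behenate for calibration, empty beam, resin background and transmission.

- Start at 0.1 seconds per point, repeating one spot to check for damage. A 10 by 20 mm area at 50 µm is 80,000 points, or a little over two hours plus overhead. Two eight-hour shifts therefore allow about five such maps after setup. For more animals, survey at 100 µm, which is up to four times faster, and scan only the repair finely.

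- Use the beamline's software to correct for transmission, subtract resin, and map intensity, orientation and alignment. Process the first scan immediately, and leave with a working script.

Muscle usually shows one or two broad arcs perpendicular to its fibres. In Technovit 9100, shrinkage can move them to roughly 1.4 times their native q, so start looking near 0.25 and 0.43 nm⁻¹ and set the analysis windows from your control. Collagen may show sharp peaks along its fibres, notably near 0.29 nm⁻¹, where you need direction to separate it from muscle. If those are missing, collagen may still be there, so look for oriented diffuse scattering without muscle arcs. Scar is generally less aligned than tendon, but confirm it with picrosirius red or trichrome. Embedding shrinks spacings, so compare only identically processed blocks.

If collagen periodicity is essential, wet, unembedded tissue is better. If the bone insertion matters most, cut extra slices at 100 to 200 µm to reduce overlap.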